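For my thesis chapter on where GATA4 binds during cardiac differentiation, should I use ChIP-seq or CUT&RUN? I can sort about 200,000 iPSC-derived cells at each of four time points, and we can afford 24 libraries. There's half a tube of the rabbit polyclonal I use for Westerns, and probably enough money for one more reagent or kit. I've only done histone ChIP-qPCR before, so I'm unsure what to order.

Use CUT&RUN. Your 200,000 cells are enough, whereas transcription factor ChIP-seq usually needs millions. I'd spend the money on a complete CUT&RUN kit with pAG-MNase, ConA beads, and IgG and H3K4me3 controls, assuming library preparation is already covered. The main risk is your antibody, since working on a Western doesn't guarantee recognition of native GATA4.

1. Check the polyclonal by immunofluorescence first. Nuclear staining in cardiac progenitors, with none in undifferentiated iPSCs, is encouraging.
2. Pilot on spare differentiated cells with GATA4, IgG and H3K4me3. Start with 100,000 cells and 0.5 µg antibody per reaction, overnight at 4 °C. Titrate digitonin with trypan blue, usually around 0.01 to 0.05%, and confirm you have enough antibody for about fifteen reactions.
3. Sequence those three, plus GATA4 in undifferentiated iPSCs as a negative. Look for GATA motif enrichment and peaks near targets such as NPPA and MYH6.
4. Run four time points from three independent differentiations, with one IgG per time point. That makes twenty libraries including the pilot, leaving four for repeats. Keep cell numbers equal throughout.
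5. Preserve short fragments during library cleanup, since much of the transcription factor signal is under 120 bp. Aim for 5 to 10 million paired-end reads each.

If H3K4me3 works but GATA4 doesn't, try light fixation with 0.1% formaldehyde for one minute. If the antibody fails the initial staining, buy a GATA4 antibody validated for CUT&RUN or ChIP instead, and borrow the enzyme and beads. ChIP-seq becomes the better choice only if you can use several million unsorted cells from highly pure differentiations.

Slow-freeze sorted cells in medium with 10% DMSO so that each time course can be processed together, and use frozen cells in the pilot too.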